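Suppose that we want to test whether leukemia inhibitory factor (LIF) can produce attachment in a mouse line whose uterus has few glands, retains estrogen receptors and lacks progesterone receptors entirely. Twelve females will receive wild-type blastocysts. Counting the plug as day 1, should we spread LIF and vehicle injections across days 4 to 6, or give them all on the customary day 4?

A single conventional time point is risky when the subject might simply be slow. Brain slices from normal mice eventually lose neurons to prions, but long after the deadline that suits slices overproducing prion protein.

For waiting to matter, however, some process must be advancing. A weak progesterone response still primes the uterus gradually, which is why day 5 LIF can succeed after day 4 fails, and why induced diapause is worth trying for decidualization.

Without the receptor, that priming never begins, and staggering would only shrink the groups. Inject six females with LIF and six with vehicle on day 4, then score with blue dye on day 5, expecting no rescue.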